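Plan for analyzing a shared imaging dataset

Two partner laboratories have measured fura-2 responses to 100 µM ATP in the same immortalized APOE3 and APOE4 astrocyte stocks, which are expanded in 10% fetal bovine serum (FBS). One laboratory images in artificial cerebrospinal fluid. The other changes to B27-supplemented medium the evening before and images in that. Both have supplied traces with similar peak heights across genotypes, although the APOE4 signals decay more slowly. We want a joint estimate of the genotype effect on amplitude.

Such traces are expected when cells leave complete serum. APOE3 peaks climb to the APOE4 level within 2-5 minutes and remain there overnight, even with B27, while slower APOE4 decay can survive. Both protocols may therefore hide the same two- to threefold difference, and pooling them cannot recover it.

1. We will label all existing files as withdrawal data.
2. Each site will collect new recordings with 10% FBS from a shared lot in every solution after dye loading, including the ATP. Cells will rest in this bath for 30 minutes before imaging at 37°C. These recordings will supply the main estimate.
3. Sister coverslips will spend five minutes in medium with lipoprotein-deficient serum, with or without five minutes back in complete serum.
4. We will calculate the rise above rest in background-corrected F340/F380 and test genotype by medium, accounting for site and using at least three passages each.

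The supporting evidence is narrow, and the role of lipoproteins is inferred only from depletion. We will therefore require a reversible, APOE3-specific increase, reproduced with a second lot, before attributing the original overlap to the bath.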